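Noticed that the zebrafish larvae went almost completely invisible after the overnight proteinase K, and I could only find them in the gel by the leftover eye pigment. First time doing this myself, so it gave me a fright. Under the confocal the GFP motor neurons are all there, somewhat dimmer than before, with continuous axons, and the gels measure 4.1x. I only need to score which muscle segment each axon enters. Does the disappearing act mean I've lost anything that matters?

No, that is exactly what a well digested larva should look like. Proteinase K and detergent break up the material that scatters light, and the swollen sample is mostly water, so it blends into the gel. Melanin survives, which is why you can still see the eyes. Continuous axons and 4.1x expansion say the prep worked, and some dimming is expected because digestion costs some GFP and the rest is spread through about 70 times the volume.

Go ahead and score, checking in your first stack that you can assign the segments, since muscle boundaries will be hard to see in transmitted light. The ventral roots repeat once per segment, so you can count along them in a low magnification overview. If you need the boundaries themselves, for instance where an axon strays into a neighbouring segment, try a fluorescent NHS ester stain in another channel to outline the muscle.

Keep the gels dark and image within a few days. To make the larvae easier to find, light the gel from the side and trim it with one corner cut to mark the head, leaving plenty of room for the invisible tail.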